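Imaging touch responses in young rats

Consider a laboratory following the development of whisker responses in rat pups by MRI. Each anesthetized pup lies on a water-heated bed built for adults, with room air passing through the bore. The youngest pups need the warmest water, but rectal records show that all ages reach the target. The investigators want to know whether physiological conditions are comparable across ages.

Most people would first compare the rectal records and stop when they matched. Yet equal core temperatures can require very different skin temperatures:

contact − core temperature ≈ (heat loss − metabolic heat) / (contact area × conductance per unit area).

A pup touching little of the bed must receive its entire heat deficit through that area. In adult mice, floor heating can bring the interface to a noxious 44–47 °C while the back remains around 35 °C. Those values rest on limited evidence and may overstate heat at receptor depth, so pups need their own measurements.

Calibrate slender optical probes at field strength. For each age, wait for a stable core in the bore, then measure beneath the animal directly over the water channels, at mid-trunk and at the chest. Add back, scalp and air readings, and list every site separately.

Where contact exceeds about 39 °C, warm the enclosure to approximately core temperature and turn down the floor, ideally lifting the pup onto a grid. Verify that rectal, dorsal and ventral values lie within about half a degree of target.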